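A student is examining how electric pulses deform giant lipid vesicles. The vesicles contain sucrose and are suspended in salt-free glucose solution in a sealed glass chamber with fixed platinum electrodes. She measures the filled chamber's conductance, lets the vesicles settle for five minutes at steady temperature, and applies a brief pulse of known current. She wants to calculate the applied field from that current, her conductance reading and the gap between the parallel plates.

Ohm's law gives V = I/G, and plates separated by d give E ≈ V/d. Hence E ≈ I/(Gd), where G is the conductance during the pulse.

An earlier reading fails if G changes meanwhile. That happens after sucrose is injected into living muscle, where conductance rebounds within minutes, probably through ion entry and fluid dispersal, making immediate pulsing necessary.

This chamber is sealed, with no surrounding tissue to supply ions or carry fluid away. Thus G_pulse ≈ G_measured, and she can let the vesicles settle and use E ≈ I/(G_measured × d).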